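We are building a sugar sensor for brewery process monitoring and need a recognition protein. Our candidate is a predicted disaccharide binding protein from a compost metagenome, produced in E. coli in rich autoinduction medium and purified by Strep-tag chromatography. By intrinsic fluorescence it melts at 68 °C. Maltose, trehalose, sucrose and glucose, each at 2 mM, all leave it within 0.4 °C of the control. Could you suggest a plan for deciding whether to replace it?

Keep the candidate until you have stripped it and retested those four sugars. Both cells and medium can supply sugars that remain bound during purification. A protein prepared this way can ignore its real ligand in a melting assay, then shift by something like 10 °C after thorough dialysis. Using 2 mM sugar is no safeguard, despite what an equilibrium calculation suggests.

1. **Dialyse exhaustively.** Hold back a reference aliquot and put the remainder through about four changes of sugar-free buffer with vigorous stirring. Vacant sites recapture departing sugar, leaving a free fraction of roughly KD/(KD + [empty protein]), so one overnight bath may achieve little.
2. **Run the original sugars again.** Test both samples at 20–40 µM with 1–2 mM sugar. A new response shows that the first result was misleading, while a lower control melting temperature supports loss of a bound ligand. Then cover other sugars, since the annotation may have only the class right.
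3. **Escalate if necessary.** Denature unresponsive protein in 6 M guanidine hydrochloride, refold it over two dialyses and filter out aggregates. Check for a cooperative transition and screen once more. A good transition does not establish that the pocket is vacant.
4. **Measure affinity separately.** Use isothermal titration calorimetry on sugars giving about 2 °C or more, and on their close relatives. Your sensor's working range depends on KD, which the size of a shift predicts poorly.
5. **Count the available sites.** Given accurate concentrations, the fitted n should approach one. If it falls far short, dialyse further. A rise points to residual sugar rather than inactive protein, and mass spectrometry can check occupancy.
6. **Decide afterwards.** If there is still no response, try other compound classes or change candidates, although misfolding or a stubborn occupant would remain possible.

This approach rests on experience with few proteins, so let your paired samples show whether it applies.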